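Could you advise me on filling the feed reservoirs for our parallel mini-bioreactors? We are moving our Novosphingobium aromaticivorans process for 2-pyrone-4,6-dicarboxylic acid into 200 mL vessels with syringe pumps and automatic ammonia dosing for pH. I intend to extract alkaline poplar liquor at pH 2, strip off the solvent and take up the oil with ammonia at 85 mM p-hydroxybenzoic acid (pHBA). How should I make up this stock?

Log the ammonia as you neutralize, then assay pHBA. Such oil can carry about four ammonium ions per pHBA, where pure substrate carries one, and strong feeds can convert poorly, perhaps through ammonium or co-extracted organics. Pumping in steps may not rescue them.

Total each vessel's ammonium, including automatic dosing, with 100 mM as a rough warning. Use your parallel vessels to test dilutions, and adopt one if its titer suffices. Otherwise, although better conversion at equal strength is unproven, try pH 5.5 extraction with water back-extraction to bring the ratio near one.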